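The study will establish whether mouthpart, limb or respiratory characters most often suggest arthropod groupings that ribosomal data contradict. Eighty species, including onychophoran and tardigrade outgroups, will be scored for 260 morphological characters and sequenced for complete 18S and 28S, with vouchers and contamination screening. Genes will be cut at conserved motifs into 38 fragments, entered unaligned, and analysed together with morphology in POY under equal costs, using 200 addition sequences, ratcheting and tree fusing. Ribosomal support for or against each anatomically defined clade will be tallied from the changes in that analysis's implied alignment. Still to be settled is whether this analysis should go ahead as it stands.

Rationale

The comparison requires a ribosomal verdict on each clade that is independent of the anatomy being judged. Misidentification and contaminant sequences could create false conflict, but vouchers and screening address them. An inadequate search could do likewise, although 200 addition sequences with ratcheting and fusing are a reasonable effort for eighty species. Cutting at conserved motifs speeds computation and also forbids homologies across fragment boundaries, which is acceptable because those motifs are the most securely homologous positions.

The role of POY needs closer attention. In finding a tree, direct optimization also decides which nucleotides correspond, choosing the correspondences that are cheapest on that tree. The implied alignment records those choices. Because morphology enters the same search, it helps select the tree and thereby shapes the alignment. Wherever anatomy wins a node, ambiguous bases and gaps will be arranged to fit that node, and may then be counted as ribosomal support for it.

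It could be argued that 260 characters will have little influence against several thousand nucleotides. However, many ribosomal positions are invariant, and much of the variation lies in expansion segments of unequal length, where numerous alignments cost nearly the same. Deep arthropod branches are often weakly supported, so a few anatomical steps can decide exactly the groupings at issue. Equal costs do nothing to remove this dependence.

Nor can the bias be expected to cancel among character systems. A large, correlated suite of limb or mouthpart characters is better able to impose its groupings than a few respiratory characters, and would then appear less often contradicted. The ranking itself is therefore at risk, even if the combined tree is a defensible phylogeny.

The analysis should not proceed as written. The dependence is certain, although how far it would distort the ranking is unknown. Ribosomal support and contradiction should instead be tallied from sequences aligned and analysed with morphology excluded, with the single precaution that weakly resolved nodes are recorded as undecided and never counted as conflicts.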